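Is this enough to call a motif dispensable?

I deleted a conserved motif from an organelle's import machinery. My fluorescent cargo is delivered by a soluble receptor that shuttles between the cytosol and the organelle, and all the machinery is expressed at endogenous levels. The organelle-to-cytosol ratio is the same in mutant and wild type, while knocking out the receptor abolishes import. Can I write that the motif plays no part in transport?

Best answer: So far you can only write that no defect was detected at native receptor levels. Spare receptor and new synthesis may keep cargo moving even when recycling fails. Your knockout shows that some receptor is needed, but says nothing about the surplus.

The key experiment is to make receptor scarce in both backgrounds. Aim first for about tenfold less, and confirm matching levels by immunoblot. Wild type must still import normally, so ease the repression if it fails. That starting point rests on largely qualitative evidence from one yeast motif, so titrate it yourself.

Remeasure your ratio at both levels, alongside a cargo that uses another receptor. If the mutant falls behind only at the low level, and the other cargo stays normal, the motif is required when receptor is limiting. Either entry or recycling could be responsible.

Also locate the receptor at native expression. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pelleted with total receptor. Enrichment in the mutant suggests trapping, although showing that it is inside requires protease protection.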